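A solid that is meant only to hold a sample can bind part of it, because many feeble contacts add up to a firm grip.

Agarose beads used to anchor a receptor can themselves bind the growth factor FGF1, for unknown reasons. That protein is counted as receptor-bound, so defective receptors look nearly normal unless empty beads are tested too.

Likewise, protein added to opened cells to follow its entry into nuclei can cling to cytoplasmic remnants, making import look weak. Washing leaves it there, but a trace of detergent added with the protein suppresses the sticking.

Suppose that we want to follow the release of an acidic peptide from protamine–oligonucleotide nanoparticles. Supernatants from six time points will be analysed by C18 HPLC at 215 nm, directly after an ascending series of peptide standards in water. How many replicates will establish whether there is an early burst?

Before counting replicates, notice that the peptide must cross a large surface to be measured. Whatever a surface keeps is missing from one reading and may turn up in another. Here the column and tubing probably act as the beads and remnants do. Losses from standards would inflate calculated release, and residue from the top standard would enter the earliest sample. Every replicate could show the same false burst.

An acidic peptide can carry over between injections, especially when protamine is scarce, and a stronger gradient may not clear it. Remove the particles, then mix 190 µL of every supernatant and standard with 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL. Confirm that the mixtures stay clear and the peaks separate. A protamine-only blank after the top standard should show negligible peptide. Once it does, estimate replicate numbers from a spiked pilot run.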